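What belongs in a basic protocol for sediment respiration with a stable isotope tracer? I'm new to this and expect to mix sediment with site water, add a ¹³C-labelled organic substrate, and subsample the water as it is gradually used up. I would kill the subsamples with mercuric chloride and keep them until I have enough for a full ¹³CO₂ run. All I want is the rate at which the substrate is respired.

**Accepted answer:** The detail that stands out is that your vials will sit around with uneaten label in them. If any is respired there, you will count it as part of the incubation. With seagrass sediment and labelled sucrose, subsamples sometimes show signs of carrying on metabolising despite a nominally strong dose of mercury. Nobody knows how often, and other systems cannot be presumed exempt. Cells tolerating the full dose is one untested idea, while short doses, skipped vials and poor mixing are also possible.

The main precaution is to record substrate consumption separately.

1. Draw 5 ml at time zero and at every later point.
2. Freeze 2 ml at −20 °C without delay, and later quantify its remaining substrate by gas chromatography–mass spectrometry.
3. Transfer 3 ml to a gas-tight vial filled with nitrogen, with 50 µl of saturated mercuric chloride. Make sure each one gets its dose and is mixed.
4. Work out the vial's inorganic ¹³C above natural abundance, counting gas and liquid, per litre of sampled water.
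5. Multiply the drop in molar substrate concentration by the labelled atoms per molecule, such as six for fully labelled glucose.
6. If step 4 exceeds step 5 by more than measurement error, leave that vial out and say so.

This costs an extra analysis and some points. It comes from working practice, with no head-to-head test against just poisoning. A bad vial can still pass, as not all consumed carbon becomes CO₂.

Check your storage as well. Poison replicates of live slurry water before adding label, then run half at once and half after your longest delay. Keep two labelled controls with them: poisoned sterile water and unpoisoned slurry water.

If any stored poisoned replicate has clearly more ¹³CO₂ than the fresh and sterile vials, preservation is failing, so check dosing and mixing, cut the delay and test again. If nothing gains, start over with active slurry. If only the unpoisoned water gains, stay with your dose and go on freezing aliquots to guard against occasional failures.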